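When unlike candidates are judged under one condition, the winner may simply be the one that the condition suits.

Consider making protein in medaka fish eggs. Two DNA constructs can tie when injected into the cytoplasm, yet differ about fivefold when injected into the yolk, possibly because one is especially active in the layer around it. The customary site conceals the better producer.

Or consider platelet tests on citrated blood. With the activating peptide TRAP, calcium-containing saline gives more clumping than plain saline once blood has rested, but apparently less just after collection. Nobody knows why. The two cases share a pattern, in which a routine choice helps determine the ranking.

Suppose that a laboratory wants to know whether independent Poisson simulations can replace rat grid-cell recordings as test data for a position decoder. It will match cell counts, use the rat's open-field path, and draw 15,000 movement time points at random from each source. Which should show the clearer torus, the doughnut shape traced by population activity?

Here too, unlike sources meet one procedure, which need not show each at its best. The draw is the counterpart of the injection site or the waiting time, although neither says who benefits. That is a particular fact about grid cells: expect the simulation to win, making the recording seem poorly organised and the substitute misleadingly good.

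Random time points are not neutral. Recordings largely lose their torus under them and reveal it in their most active moments, probably the peaks of shared oscillations. Non-oscillating simulations do the opposite. The laboratory should make both selections from both sources its main analysis, with 15,000 vectors per subset and identical processing. It should also include a simulation with all rates multiplied by one shared rhythm, typically near 4 and 8 Hz, and check that this control responds like the recording.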